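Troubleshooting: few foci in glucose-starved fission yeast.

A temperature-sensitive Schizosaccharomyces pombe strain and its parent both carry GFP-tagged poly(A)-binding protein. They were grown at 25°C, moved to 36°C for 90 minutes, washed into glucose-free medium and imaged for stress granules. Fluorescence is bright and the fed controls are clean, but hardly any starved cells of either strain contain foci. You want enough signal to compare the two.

Suspect the warm incubation first. In budding yeast, an hour at 37°C can itself inhibit the granules that follow glucose withdrawal. A suppressed parent leaves no room to see a mutant defect, and clean fed controls cannot reveal suppression.

Reduce the heat exposure before touching the starvation time. In budding yeast, granules can start dissolving by 30 minutes, so waiting longer may cost you signal. The starting points there are about 10 minutes in medium prewarmed to 37°C, or an hour at a semi-permissive 33°C. These rest on limited evidence and are not established for fission yeast, so calibrate your own:

1. Hold the parent in prewarmed medium at your restrictive temperature for 0, 10, 20, 30 and 60 minutes.
2. Wash each sample into medium with or without glucose for a fixed time, keeping shifted cells warm.
3. Subtract the fed percentage of cells with foci from the starved percentage.
4. Choose the shortest hold that inactivates your protein while keeping this difference near its unheated value.

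If none qualifies, try a cooler hold or heat-free depletion. If unheated cells also fail, check the washes and the reporter.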